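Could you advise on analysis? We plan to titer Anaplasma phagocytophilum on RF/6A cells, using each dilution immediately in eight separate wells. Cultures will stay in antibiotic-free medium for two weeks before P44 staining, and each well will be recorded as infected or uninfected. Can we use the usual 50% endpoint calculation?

Free bacteria lose infectivity quickly, but using them at once answers that worry.

You are reading an early event very late, which misleads when turnover alters the quantity recorded. It does so in vacuole counting. Release begins around 18 h, so primary vacuoles disappear, secondary ones form, and counts at 26 h are about fourfold low. That assay needs 105 µM chloramphenicol at 16 h.

Your vacuoles will empty too, but you record only whether a well is infected. Spread within a positive well leaves it positive, and a well that received nothing infectious has nothing to release. Keep the medium free of antibiotic, tally positive wells at each dilution, and calculate the 50% endpoint as usual.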